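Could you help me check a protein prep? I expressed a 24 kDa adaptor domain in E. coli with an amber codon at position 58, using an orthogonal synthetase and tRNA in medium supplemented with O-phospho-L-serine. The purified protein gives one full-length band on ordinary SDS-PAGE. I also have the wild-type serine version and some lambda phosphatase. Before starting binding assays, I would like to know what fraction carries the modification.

The usual approach is to run a Phos-tag gel long enough to separate the phosphoserine and serine forms. Its flaw appears when a protein carries the non-hydrolyzable CH2 phosphonate analog, which can run far above both and become diffuse during a long run. That case calls for a short run. Your cells received ordinary phosphoserine, so the usual approach is right. Stopping early could merge the very bands you need to measure.

1. Exchange an aliquot into a buffer free of EDTA and phosphate, since both can interfere with the phosphatase and the gel.
2. Treat half with lambda phosphatase in its recommended buffer with manganese. Incubate the other half identically without enzyme.
3. Load both beside the wild-type protein on a Phos-tag gel, matching buffers and protein amounts across lanes. Use the wild type as your position reference, because molecular weight markers are unreliable on these gels.
4. Run long enough to separate the shifted band cleanly from the serine position. If they overlap, repeat with a longer run.
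5. Stain with Coomassie and image without saturation. Identify the phosphoserine band as the one that drops to the wild-type position after phosphatase treatment.
6. Subtract background in the untreated lane and calculate the phosphorylated fraction as upper / (upper + lower).
7. Run the same samples on ordinary SDS-PAGE. They should still give a single full-length band, which argues against proteolysis as the source of the doublet.
8. Confirm the residue at position 58 by tandem mass spectrometry. Search for phosphoserine, serine and glutamine, because the lower band can come from dephosphorylation or near-cognate amber readthrough.

Multiply the total protein concentration by the measured fraction to obtain the concentration of phosphorylated domain for your binding assays.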